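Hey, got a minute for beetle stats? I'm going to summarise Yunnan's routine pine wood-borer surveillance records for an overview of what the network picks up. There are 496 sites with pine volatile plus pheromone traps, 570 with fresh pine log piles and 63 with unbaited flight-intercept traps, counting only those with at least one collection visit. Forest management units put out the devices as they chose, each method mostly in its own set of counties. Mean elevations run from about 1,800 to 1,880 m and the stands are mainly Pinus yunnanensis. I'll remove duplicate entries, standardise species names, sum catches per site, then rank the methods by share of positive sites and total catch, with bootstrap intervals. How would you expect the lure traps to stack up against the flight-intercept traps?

Pine volatile and pheromone lures were developed for conifer borers, especially Monochamus sawyers, and rely on flying adults that follow host odours and aggregation signals. Those conditions hold in Pinus yunnanensis stands. The pine emits the usual monoterpenes, and its borers include Monochamus alternatus and other longhorns, weevils and bark beetles that respond to host volatiles. Some species will ignore the pheromone, and background resin odour may shorten the lure's range, but a baited trap should still draw beetles in, whereas an unbaited panel catches only those that happen to hit it.

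The main risk is that method is entangled with county, so local abundance could pass for trap performance. Mean elevations differ by only about 80 m, equivalent to roughly half a degree Celsius, and the dominant host is shared. Counties may still differ in infestation, but attraction commonly raises catches of responsive species severalfold or more. To reverse the order, the intercept sites would need to be consistently richer by a similar factor, and nothing described suggests that. Geography is more likely to alter the size of the gap than its direction.

Unequal effort also matters. There are nearly eight times as many lure sites as intercept sites, so total catch would favour lures even if the traps performed identically. That is acceptable for describing what the network collects, and the share of positive sites avoids this arithmetic advantage. Catch per site, and per visit where recorded, would be a useful addition.

The lure traps should come out clearly ahead of the flight-intercept traps, with a higher share of positive sites, a far larger total catch and probably more beetles per site, weighted towards lure-responsive longhorns. Bootstrap by county, expect wider intervals for the 63 intercept sites, and present the ranking as the yield of each method as deployed.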